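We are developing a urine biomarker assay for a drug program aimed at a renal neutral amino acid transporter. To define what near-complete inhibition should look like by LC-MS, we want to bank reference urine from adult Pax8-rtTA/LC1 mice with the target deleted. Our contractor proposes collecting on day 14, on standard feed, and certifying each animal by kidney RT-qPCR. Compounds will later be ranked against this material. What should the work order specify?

Specify collection at about five weeks and certification by cortical protein. Kidney tubule cells survive long after recombination and can carry a stable transporter for weeks without its message. A day-14 donor might pass qPCR with over half its cortical target intact. Your reference would then understate full inhibition and make weak compounds look good.

**Qualify the timing.** Request pilot tissue at approximately weeks two, four and five. The contractor should immunoblot cortical and medullary membrane preparations individually. Cortex performs most amino acid uptake, and its slower depletion can be obscured in whole-kidney lysate. Sections should be co-stained for the target and a proximal tubule marker.

**Induce the donors.** Knockouts and control littermates receive 2 mg/mL doxycycline in 2% sucrose from day 0 to day 10, and again from day 28 to day 30.

**Load the transport system.** Begin isocaloric diets containing 18% or 40% casein no later than day 28, with equal induction ages across groups. Unused capacity may leave only a faint signature on normal feed, whereas high protein can expose a much larger one. Test compounds on the same diet as their reference.

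**Collect the material.** Use days 32–34 for metabolic cage acclimation, with food available for 16 hours starting at lights-off. Bank urine on days 35–36, then obtain plasma and kidneys. Assay every amino acid, because substrates of partner exchangers may also be useful markers, even with plasma unchanged.

**Accept the samples.** For each donor, divide normalized cortical target signal by the control value and subtract the result from one. Require about 0.9.

Include an option for later collection. The schedule has modest support from one transporter, and it is unclear whether a shorter wait or omitting the booster would work equally well. Your pilot should fix the date.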